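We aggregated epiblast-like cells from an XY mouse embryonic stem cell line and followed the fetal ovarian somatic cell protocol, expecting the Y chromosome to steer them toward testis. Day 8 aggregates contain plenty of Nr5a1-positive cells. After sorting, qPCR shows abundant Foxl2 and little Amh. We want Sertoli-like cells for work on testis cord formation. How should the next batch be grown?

Work forward from what each medium does. Early CHIR99021 activates WNT signaling and drives Nr5a1 induction, so it must stay. WNT also favors ovarian fate, and under this protocol even XY cells take that route. Lingering CHIR99021 activity could be responsible, although that is unproven. It follows that WNT should be switched on early and inhibited later.

Leave the first four days as they are, preferably using 10% KnockOut Serum Replacement. On day 4, change to 20 μM IWR1, a WNT inhibitor, with 20 ng/mL BMP4 and 2 ng/mL FGF9. The customary 2 μM IWR1 is tenfold below the established condition, and the minimum effective dose is unknown.

The same reasoning might suggest removing BMP4, which is pro-ovarian in embryos. However, functional Sertoli-like cells form in its presence, and blocking it is untested. Extra FGF9 cannot replace WNT inhibition.

Around day 8, sort Nr5a1-high, Sox9-high, PDGFRα-negative cells, which should be nearly absent without IWR1. Confirm that Amh rises and Foxl2 falls in the Nr5a1-positive population.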